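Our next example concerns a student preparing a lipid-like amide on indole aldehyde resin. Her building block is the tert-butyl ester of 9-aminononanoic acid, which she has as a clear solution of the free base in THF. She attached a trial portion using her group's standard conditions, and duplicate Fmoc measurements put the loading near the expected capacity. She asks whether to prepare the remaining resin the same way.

Recall when this attachment needs special handling. Unprotected ω-amino acids are zwitterions and dissolve poorly in THF or dichloromethane. For those, we turn to 3:2 acetic acid/methanol and a large excess of 3 Å molecular sieves, taken out before reduction, because trimethyl orthoformate tends to give much lower loading in that medium.

Now look at her compound. Its carboxyl is masked as an ester, so it cannot form that zwitterion, and it is already dissolved in THF. She has no solubility problem to solve, and the preference for sieves in acetic acid/methanol tells us little about her solvent. Her own measurements also leave little room for improvement.

So she should go ahead with her ordinary reductive amination, keeping the concentrations, equivalents and times that worked. Afterward she should wash the resin, Fmoc-protect a sample, dry and weigh it, and measure the Fmoc released by piperidine, as she would for any new batch. Dividing her synthesis scale by that loading tells her how much resin to take forward.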